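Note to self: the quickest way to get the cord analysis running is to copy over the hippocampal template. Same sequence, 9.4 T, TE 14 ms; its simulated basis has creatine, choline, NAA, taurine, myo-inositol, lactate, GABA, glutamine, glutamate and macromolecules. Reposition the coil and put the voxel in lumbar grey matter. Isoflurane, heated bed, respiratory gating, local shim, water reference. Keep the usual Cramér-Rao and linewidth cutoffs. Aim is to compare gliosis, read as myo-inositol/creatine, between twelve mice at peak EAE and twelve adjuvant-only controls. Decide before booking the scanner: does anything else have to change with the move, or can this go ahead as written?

Suppose the EAE mice show a higher myo-inositol/creatine ratio. Gliosis would produce that, but so would any other signal that the fit assigns to myo-inositol. The basis was chosen for hippocampus, and it omits glycine, which is a major inhibitory transmitter in spinal grey matter and considerably more concentrated there. Its singlet at about 3.55 ppm lies within the strongest myo-inositol multiplet. At 14 ms both signals are present, and the broader lines typical of cord increase their overlap even at 9.4 T.

With no glycine component available, the fit will probably absorb much of that signal into myo-inositol. This need not cancel between groups, because peak EAE can disturb lumbar interneurons and amino acid metabolism. A rise in glycine could imitate gliosis. Conversely, a flat result could conceal a real myo-inositol increase offset by glycine loss. The Cramér-Rao cutoff offers no protection, since it estimates precision on the assumption that the model is correct, and the borrowed signal may even improve the percentage bound.

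Other consequences of the move are better covered. Respiratory gating addresses motion, while local shimming and the linewidth cutoff limit the damage from nearby bone. Anaesthesia and warming are common to both groups, and the controls account for adjuvant effects. Falling creatine could also raise the ratio, but the water reference already allows the denominator to be examined separately, bearing in mind that oedema alters tissue water. None of these calls for a different acquisition.

The omission is cheap to repair, since myo-inositol has further resonances near 3.27 and 4.06 ppm that help to distinguish it from a singlet. Whether they suffice depends on the linewidth and signal actually achieved in the cord.

Book the scanner, but add glycine to the basis, simulated for the same sequence and echo time. In the first cord spectra, inspect the fitted correlation between glycine and myo-inositol. If they separate adequately, use myo-inositol/creatine as planned. If they trade off strongly, report their sum over creatine and do not attribute a difference to gliosis alone.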